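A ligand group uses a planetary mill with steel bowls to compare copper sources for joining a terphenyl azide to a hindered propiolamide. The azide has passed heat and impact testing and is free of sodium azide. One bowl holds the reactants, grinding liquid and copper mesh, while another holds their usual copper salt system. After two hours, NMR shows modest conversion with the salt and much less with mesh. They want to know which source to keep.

Question 1. Why is it too soon to drop the mesh?

Answer. It was tried briefly and without sodium ascorbate. Even metallic copper can benefit from this reductant, possibly because it frees Cu(I) from surface oxides. For crowded reactants, the additive and a longer run together can improve yield severalfold.

Question 2. How should the comparison be repeated?

Answer. Use acid-rinsed, dried mesh at eight times the alkyne's mass, 1.5 equivalents of azide and 0.23 µL dichloromethane per milligram of solids, mesh included. Run it with and without 1.0 equivalent of ascorbate, alongside the salt. Assay every bowl by NMR against an internal standard after 3, 6 and 8 h, going further while conversion increases. Rank the sources only at matching times.

Question 3. What would show that the benefit carries over to this mill?

Answer. Higher conversion in the ascorbate bowl would show it, with etched mesh as supporting evidence. Experience is limited to a few small reactions, and planetary speeds do not translate directly from shaking frequencies, so the group needs its own time course.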